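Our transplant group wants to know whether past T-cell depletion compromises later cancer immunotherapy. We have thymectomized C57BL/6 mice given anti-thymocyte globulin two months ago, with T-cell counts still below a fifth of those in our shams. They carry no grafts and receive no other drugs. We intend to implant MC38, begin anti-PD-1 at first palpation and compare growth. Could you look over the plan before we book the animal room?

You could end up declaring depletion harmless simply because the surviving T cells can handle a barely palpable tumor.

Use your first animals to compare anti-PD-1 with isotype in both hosts across starting volumes, including 100–200 mm³. Such tumors respond in some laboratories and resist in others, so find out what yours do. Keep any size that distinguishes the hosts.

Should advanced tumors resist even in shams, add chemoradiotherapy, which probably supplies antigen and makes the response depend on T-cell expansion. Randomize mice with 100–150 mm³ thigh tumors within each host. On day 0, all receive 12 Gy with the body shielded and 4 mg/kg intraperitoneal cisplatin. Follow with anti-PD-1 or isotype, 10 mg/kg intraperitoneally, on days 2, 5 and 8. Measure three times a week until the humane endpoint, and test the host × treatment × time term in a mixed model of log volume.

The anticipated pattern is benefit in shams alone. Support is slim and your depletion method differs, so first verify that shams gain something beyond chemoradiotherapy. Limit your claim to that combination.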